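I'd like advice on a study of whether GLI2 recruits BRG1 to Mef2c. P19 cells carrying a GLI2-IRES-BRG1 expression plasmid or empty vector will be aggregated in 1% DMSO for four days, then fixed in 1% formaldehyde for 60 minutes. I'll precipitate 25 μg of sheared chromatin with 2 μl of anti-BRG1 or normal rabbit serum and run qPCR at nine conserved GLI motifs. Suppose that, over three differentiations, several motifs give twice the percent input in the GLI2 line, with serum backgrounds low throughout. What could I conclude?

You could conclude that more BRG1 is associated with those regions in the engineered line, but not that GLI2 recruits it there.

The difficulty is the plasmid. I would ordinarily wonder whether GLI2 indirectly raises BRG1 levels, but your IRES construct expresses extra BRG1 directly, while the empty vector supplies neither protein. A more abundant remodeller could plausibly double its occupancy at accessible chromatin with no help from GLI2. Percent input corrects for the amount of chromatin, and normal serum measures nonspecific pull-down, so neither separates abundance from recruitment. Three differentiations would reproduce the same ambiguity.

I would express GLI2 without the BRG1 cassette, or compare your line with a BRG1-only line, and confirm similar nuclear BRG1 levels by western blot on day four. Include BRG1-bound regions lacking GLI motifs to reveal any general increase, and use GLI2 ChIP to check that it occupies the responding sites. A selective gain at matched BRG1 levels would support GLI2-dependent recruitment, especially if it disappeared with a GLI2 mutant unable to bind DNA.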